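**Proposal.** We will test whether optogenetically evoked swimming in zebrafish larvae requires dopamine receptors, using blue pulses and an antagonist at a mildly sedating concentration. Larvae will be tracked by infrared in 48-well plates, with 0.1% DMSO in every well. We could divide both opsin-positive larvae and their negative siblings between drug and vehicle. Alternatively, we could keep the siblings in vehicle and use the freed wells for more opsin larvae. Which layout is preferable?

**Review.** Many readers will query the solvent, but it is equal in all wells and cannot explain a difference between them.

My concern is that the second layout measures a background response under just one condition. What is negligible there can become substantial once the system is challenged. Certain mutants of the force-sensing channel PIEZO1 seem to ignore the drug Yoda1 at rest, yet respond strongly to it when stretched.

Your larvae can see the pulses, and sedation may change their reaction. Opsin-free mice that ignore laser light can move in response to it under raclopride, perhaps because it rouses them. I can't say that fish will follow suit, but if they do, you could mistake visually driven swimming for a dopamine-independent circuit.

Choose the first layout, since siblings in vehicle cannot tell you what light does under the antagonist. Distribute all four conditions across each plate, with one off, on, off sequence. Express responses as absolute changes in distance per minute, and compare the siblings' responses across treatments first. Then subtract the sibling response from the opsin response within each treatment. Say that evoked swimming survives only if this difference is reliably positive under the drug.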